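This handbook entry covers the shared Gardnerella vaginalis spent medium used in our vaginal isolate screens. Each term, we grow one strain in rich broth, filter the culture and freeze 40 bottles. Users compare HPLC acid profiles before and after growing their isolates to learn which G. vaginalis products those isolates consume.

1. Start with UPII 315-A, because it secretes formate like other Gardnerella. The type strain, ATCC 14018, has a premature stop in its pyruvate formate-lyase gene and secretes none detectably, so screens could miss formate consumers.
2. Inspect your strain's genes for each target acid for stops, frameshifts and truncations, because broken genes still give homology hits.
3. Before bottling, confirm secretion in triplicate 48-hour anaerobic cultures against uninoculated broth, because good growth does not prove production.
4. Consider type status last, because it fixes a name without guaranteeing typical metabolism.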